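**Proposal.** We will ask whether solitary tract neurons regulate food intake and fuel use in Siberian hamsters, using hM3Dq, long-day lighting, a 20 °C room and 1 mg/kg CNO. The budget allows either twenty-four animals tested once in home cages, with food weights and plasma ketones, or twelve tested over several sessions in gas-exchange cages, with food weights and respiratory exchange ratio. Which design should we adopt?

**Review.** As written, both designs use one strength of activation, and endpoints that any broad metabolic shutdown would also move. Strong input can produce a qualitatively different response from weak input, and extra animals merely measure the resulting mixture more precisely.

In mice, this dose acting on BDNF neurons of the same nucleus lowers temperature and energy expenditure, probably by favouring torpor. Whether hamsters respond likewise needs testing, but they are capable of daily torpor, so the suspicion is reasonable. A cooling hamster that eats less and draws on fat would satisfy either set of endpoints and be mistaken for evidence of specific regulation.

Choose the second design, because it measures expenditure and its sessions can carry different doses. Assign vehicle, 0.03, 0.1, 0.3 and 1 mg/kg in balanced order. Examine expenditure in hourly bins, and record body temperature before each injection and at 2 and 24 hours. The mouse figure of roughly 0.03 mg/kg is only a guide. Your conclusions should come from the lowest dose that changes feeding and fuel use in hamsters without cooling them or reducing their expenditure.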